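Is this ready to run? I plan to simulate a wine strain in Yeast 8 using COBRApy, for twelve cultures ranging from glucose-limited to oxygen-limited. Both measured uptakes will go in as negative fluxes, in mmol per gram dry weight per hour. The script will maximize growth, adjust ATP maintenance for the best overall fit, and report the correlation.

Signs and units are the usual stumbling block, and yours are right.

However, the script goes straight from optimizing to calibrating without asking how the optimum was reached. Solvers squeezed by a constraint can profit from reactions that no cell performs, and calibration then disguises the profit.

Your oxygen-limited cultures supply that squeeze. Any spurious growth there would drive fitted maintenance upward, and the correlation might still look respectable. This happens in Yeast 7 despite both uptake constraints: a loop through unsupported mitochondrial aspartate transport inflates growth, so r_1117 needs bounds of (0, 0). I wouldn't assume that your release shares the fault, but I would test it.

Add a stage before the fit. Look up that transport by equation and, if it is open, run with and without it. Plot growth error against the glucose-to-oxygen ratio, and keep the block everywhere if it reduces an excess at high ratios. For any excess left there, trace loops in a flux-minimized solution at optimal growth and shut unsupported steps in turn. Then let the script adjust maintenance.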